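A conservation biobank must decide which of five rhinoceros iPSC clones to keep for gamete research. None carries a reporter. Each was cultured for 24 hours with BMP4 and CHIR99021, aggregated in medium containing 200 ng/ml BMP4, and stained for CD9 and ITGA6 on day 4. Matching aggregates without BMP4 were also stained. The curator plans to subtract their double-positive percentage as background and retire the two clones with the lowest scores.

**Question 1. Why might this score retire a good clone?**

Once cells have had BMP4 with a WNT agonist, additional BMP4 can hinder germ cell formation in some lines. A clone that performs best without it would have its strongest result subtracted as background and would score below zero. BMP4-free aggregates must be assessed as a possible working culture.

**Question 2. How should the clones be ranked?**

Give every clone aggregate doses from zero to 200 ng/ml, all equally replicated. Set gates using undifferentiated cells and staining controls. Sort CD9 and ITGA6 double positives and stain for SOX17, TFAP2C and POU5F1, since half or more may be other cells. Rank each clone at its own best dose, considering percentage and verified yield: double-positive fraction × purity × live cells per aggregate.

**Question 3. What would success at zero establish?**

It would identify a useful medium for that clone. It would not show that BMP is unnecessary, since preinduction supplied it, or that functional gametes will follow. Evidence for the effect is narrow, so repeat the comparison before retiring anything.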